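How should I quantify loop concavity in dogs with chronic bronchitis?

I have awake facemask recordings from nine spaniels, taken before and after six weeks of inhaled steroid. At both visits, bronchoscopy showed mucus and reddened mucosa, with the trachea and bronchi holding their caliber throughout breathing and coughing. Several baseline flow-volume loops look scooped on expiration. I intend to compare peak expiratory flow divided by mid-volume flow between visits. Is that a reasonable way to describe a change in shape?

Loops like these arise when mucus and thickened airway walls slow emptying, so that flow sags after its peak while plenty of air remains to be exhaled. Because the sag covers a substantial share of the volume, it shows up on a volume axis.

That axis can mislead in severe bronchial collapse. There, a dog may expel nearly everything at once and spend most of expiration moving very little air. The loop can lack any scoop, and the slow phase must be measured against time. Your dogs' bronchi stayed open at both examinations, so that cause is absent. Go ahead with your ratio.

1. Check the flow calibration and zero for each session, and discard stretches with panting, coughing, movement or a poor mask seal.
2. Choose five to ten steady breaths per visit, preferably without knowing which visit you are scoring.
3. Integrate flow to obtain volume, and draw the loop for each breath.
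4. Read peak expiratory flow and the flow at which half the tidal volume has been exhaled. Divide the first by the second. A deeper scoop after an early peak gives a larger ratio.
5. Take the median for each dog at each visit, and subtract baseline from follow-up.
6. Plot all nine pairs and report the typical change with a confidence interval. If you want a test, use a paired one with the dog as the unit.

Show representative loops, along with respiratory rate and tidal volume, because a dog that is calmer on its second visit may breathe differently. A falling ratio with visibly straighter expiratory limbs supports reduced concavity. Without an untreated group, however, you cannot be sure the steroid caused it.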